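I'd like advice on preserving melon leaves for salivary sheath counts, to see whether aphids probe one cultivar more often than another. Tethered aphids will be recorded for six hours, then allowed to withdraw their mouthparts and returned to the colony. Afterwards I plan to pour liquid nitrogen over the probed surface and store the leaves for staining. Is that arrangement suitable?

Yes, it is. The side you pour on matters when a tethered aphid is frozen in mid-feed and you need its stylets to stay in the melon leaf. In that case, pouring on the surface away from the insect reportedly keeps them there more often. Your aphids will have withdrawn and gone before the nitrogen arrives, so there are no stylets to lose, and the sheaths are already deposited in the tissue. Mark the area that each aphid could reach, pour on the probed surface, and stain as you intended.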